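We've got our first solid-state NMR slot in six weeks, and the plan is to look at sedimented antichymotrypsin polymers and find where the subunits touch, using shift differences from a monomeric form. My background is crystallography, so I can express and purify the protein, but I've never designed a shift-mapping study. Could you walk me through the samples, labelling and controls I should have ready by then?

I'd prepare labelled polymer plus loop-cleaved and native monomers from one batch. Cleaved is your main reference, because its expanded sheet A probably resembles the polymer's, whereas comparison with native mostly reports loop insertion.

Cut at the reactive P1-P1′ bond, since an earlier cut shortens the inserted strand and may give shifts near the foot of sheet A that mimic contacts. Pilot chymotrypsin with the serpin in excess, budget for losses as covalent complex, purify the free cleaved form and confirm the site by MS.

Ask the facility about probes now. At roughly 400 residues, I'd choose proton detection with 2H/13C/15N protein in a 1.3 mm rotor at 60 kHz, allowing 5 mg per sample. Buried amides may back-exchange poorly, so include ILV methyl labelling. Protonated protein suits 0.7 mm rotors at 100 kHz, while carbon detection at 3.2 mm needs about 30 mg.

Spend two weeks rehearsing unlabelled, trying 50 to 55 °C for polymerisation, removing monomer by gel filtration and checking by native PAGE and EM. Then make labelled material and sediment it into the rotor overnight at 100,000 g or more.

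Record the monomers in solution beforehand, matching buffer, DSS referencing and actual sample temperature, since spinning heats the rotor. A duplicate polymer preparation gives your significance threshold.

Assignment is the bottleneck and may take months, so check the BMRB and aim for good fingerprints this time. Shifts can also reflect conformational change, so confirm contacts later by copolymerising isotope-labelled subunits with spin-labelled ones, alongside a diamagnetic control.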